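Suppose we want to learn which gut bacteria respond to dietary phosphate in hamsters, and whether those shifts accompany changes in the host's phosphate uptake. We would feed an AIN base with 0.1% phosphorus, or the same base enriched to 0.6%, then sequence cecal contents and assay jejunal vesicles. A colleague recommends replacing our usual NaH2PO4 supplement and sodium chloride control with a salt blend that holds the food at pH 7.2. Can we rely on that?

Start with what enters the food. NaH2PO4 supplies phosphate, sodium and acid. For any readout, such as the log abundance of a bacterial group, we can write approximately:

Supplemented − base = phosphate effect + cation effect + acid effect.

A sodium chloride control addresses the sodium but adds no comparable acid. The remaining difference therefore holds two unknowns, and more sequencing cannot separate them. A third diet, with equal phosphorus but the pH of the base, gives us what we need once cations are accounted for:

Blend − base ≈ phosphate effect at matched pH.

Usual supplement − blend ≈ formulation effect.

The blend is a sound way to match food pH. Whether it changes the biological answer is much less certain. In rats, dihydrogen salts can raise intestinal phosphate uptake, conceivably through their acid, while jejunal vesicles show no rise when all diets are at pH 7.2. Even in rats the findings vary among laboratories, and hamsters and their bacteria may behave otherwise. The formulation effect could be zero, so we must measure it ourselves.

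1. Make the blended diet with 18.9 g K2HPO4 and 8.1 g NaH2PO4 per kilogram, and make an NaH2PO4-only diet with equal phosphorus.
2. Count the sodium and potassium in each and balance them across diets, since the blend introduces potassium.
3. Prepare water slurries of the finished foods in the same way and measure their pH. Confirm that the blend matches the base.
4. If the usual diet differs, feed all three concurrently to small groups, with several cages per diet and common feeding and sampling times.
5. Calculate both contrasts for bacterial abundance and for uptake, treating the cage as the replicate.

We will call a shift phosphate-responsive if it survives pH matching, and describe one seen only with the usual supplement as a response to the NaH2PO4 diet.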